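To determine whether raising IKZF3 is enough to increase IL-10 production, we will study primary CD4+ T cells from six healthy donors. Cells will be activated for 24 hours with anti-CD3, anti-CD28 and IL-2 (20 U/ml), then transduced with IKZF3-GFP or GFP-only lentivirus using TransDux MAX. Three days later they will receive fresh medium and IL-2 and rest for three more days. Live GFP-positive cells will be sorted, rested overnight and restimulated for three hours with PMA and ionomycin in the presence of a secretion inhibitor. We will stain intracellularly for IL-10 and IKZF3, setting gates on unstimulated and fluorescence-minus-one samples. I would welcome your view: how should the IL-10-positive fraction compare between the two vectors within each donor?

One concern is that transduction and sorting could leave the cells unable to make cytokines. However, restimulation comes about seven days after transduction and after an overnight rest, whereas acute handling stress generally fades within a day or two. PMA and ionomycin also bypass the receptor. Masking an effect would require a near-total shutdown, which is unlikely, and staining IFN-γ or TNF would confirm responsiveness.

The timing is otherwise adequate. Lentiviral expression develops in roughly two to three days, leaving several days for IKZF3 to act, and three hours of stimulation detects cells already competent to make IL-10. That fraction will probably be small, roughly 1 to 3%, but 20,000 cells would still give 200 to 600 positive events, enough to reveal a doubling.

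The likelier limit is biological. Activated T cells already contain IKZF3, which largely acts through chromatin-regulating partners, while IL-10 depends on several inputs, including c-Maf, Blimp-1 and cytokine-driven STAT signals. Extra IKZF3 does not obviously supply these.

The best prediction is therefore a similarly low IL-10-positive fraction with both vectors, without a consistent within-donor increase. Provided staining confirms raised IKZF3, that would show it is insufficient under these conditions, while leaving open whether it is required.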